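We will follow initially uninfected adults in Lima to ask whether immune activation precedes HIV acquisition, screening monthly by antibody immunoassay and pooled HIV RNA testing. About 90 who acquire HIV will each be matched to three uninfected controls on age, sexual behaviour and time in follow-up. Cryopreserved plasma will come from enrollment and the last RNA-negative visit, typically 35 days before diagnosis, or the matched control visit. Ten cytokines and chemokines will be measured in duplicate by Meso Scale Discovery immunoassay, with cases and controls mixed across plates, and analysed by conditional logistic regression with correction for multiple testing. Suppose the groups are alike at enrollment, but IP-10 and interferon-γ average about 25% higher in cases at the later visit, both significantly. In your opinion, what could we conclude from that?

The first thing I would weigh is whether some cases were already infected at their last negative visit. RNA takes roughly 10 days to become detectable, so with a 35-day gap, perhaps 30% were. To explain a 25% rise in the geometric mean, however, those people would need about double the usual cytokine levels. Systemic IP-10 and interferon-γ generally rise with substantial viremia, and for most of this window the infection is tiny and local. Pooling might hide a few people with early viremia, but if they made up 5–10% of cases, they would need roughly tenfold or greater elevations. Hidden infection is therefore unlikely to explain most of the difference. You can check by testing those samples individually for RNA and excluding cases whose diagnostic results suggest the earliest infection.

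A more plausible contributor is a recent sexually transmitted infection, which could raise both markers and accompany HIV exposure despite behavioural matching. That would change the explanation for the activation, but not its timing.

You could reasonably conclude that modest interferon-related activation, not evident at enrollment, is associated with HIV acquisition in the following weeks and probably precedes it. Because interferon-γ induces IP-10, treat them as one signal. The result would not establish that activation itself increases susceptibility.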